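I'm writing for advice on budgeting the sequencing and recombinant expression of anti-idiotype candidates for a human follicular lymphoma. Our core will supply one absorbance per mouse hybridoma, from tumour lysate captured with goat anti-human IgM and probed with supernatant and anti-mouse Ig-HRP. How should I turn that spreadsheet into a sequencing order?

Establish which positives deserve sequencing first. IgM secretors score in this assay regardless of specificity, even with adsorbed capture serum, so ranking by absorbance could buy you useless sequences.

Ask the core to run irrelevant mouse IgM. If it scores, request a parallel protein G-HRP screen with F(ab')2 capture, which silences all IgM clones, including real binders. Keep the original readings, which cover mouse subclasses better, and have all hits isotyped and retested without lysate. Test the lysate-dependent IgGs against unrelated human IgM, then budget for those specific to the tumour.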